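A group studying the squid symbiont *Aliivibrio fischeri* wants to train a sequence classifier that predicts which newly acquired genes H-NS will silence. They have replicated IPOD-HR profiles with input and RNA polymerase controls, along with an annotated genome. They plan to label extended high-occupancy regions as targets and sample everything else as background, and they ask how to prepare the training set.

The classifier learns whatever its labels represent, so begin with how they arise.

The score is interphase recovery relative to input, minus a polymerase contribution. Recovery depends on how a protein-DNA complex behaves during extraction, so binding can lower it. In the related *Vibrio cholerae*, AT-rich H-NS territory is often depleted, whereas enriched domains lean toward GC-richer metabolic genes. The proposed labels could therefore put true targets in the background and teach the opposite base preference.

It follows that labeling needs two passes. Using 256 and 512 bp smoothing, find stretches of at least 1,024 bp whose 512 bp median exceeds the 256 bp track's 90th percentile. Negate the scores, recalculate that percentile and search again. Exclude both classes from the background.

Because the subtracted term can itself produce troughs, accept only depletion that precedes subtraction. Also demand low transcription and reproducibility, and leave poorly mapped repeats unlabeled.

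Choose the target class by comparing AT content, mobile elements and known binding against shuffled intervals of equal length. Filtering by AT first would be circular. The sign may differ between species, so verify the labels with H-NS ChIP or a deletion before training.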